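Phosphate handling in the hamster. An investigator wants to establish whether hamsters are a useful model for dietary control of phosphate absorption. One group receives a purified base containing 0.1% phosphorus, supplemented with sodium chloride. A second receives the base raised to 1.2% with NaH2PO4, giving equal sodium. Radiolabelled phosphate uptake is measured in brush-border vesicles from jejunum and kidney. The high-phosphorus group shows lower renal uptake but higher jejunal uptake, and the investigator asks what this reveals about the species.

A hasty report would credit phosphate with stimulating the hamster intestine, although the supplement also acidified the food. It supplies roughly 280 mmol of acid per kilogram, which sodium chloride does not reproduce. In rats, similar rises reported with acidic diets have not been reproduced with pH-matched ones.

Reformulate with both monobasic and dibasic salts. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), with pKa near 7. For pH 7.2 and 1.2% phosphorus, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure every diet, including the base, in identical water slurries, and adjust until their pH agrees. Balance sodium and potassium, then check urine pH and blood bicarbonate, since equal food pH does not guarantee equal acid load.

Evidence that acidity causes the rise is thin, and laboratories disagree, so test it in hamsters. Feed low-phosphate, acidic high-phosphate and pH-matched high-phosphate diets concurrently, with identical feeding and sampling times. A rise confined to the acidic diet implicates the formulation, while a rise with both supports phosphate. Meanwhile, report an effect of the NaH2PO4 diet.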